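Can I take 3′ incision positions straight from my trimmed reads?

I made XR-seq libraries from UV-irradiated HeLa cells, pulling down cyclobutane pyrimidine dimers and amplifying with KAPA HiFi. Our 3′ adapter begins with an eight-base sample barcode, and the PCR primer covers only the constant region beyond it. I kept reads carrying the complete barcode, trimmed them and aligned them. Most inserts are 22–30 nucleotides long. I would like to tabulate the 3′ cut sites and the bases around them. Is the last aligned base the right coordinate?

Best answer: These reads arise when repair nucleases cut on both sides of a lesion and the released fragment is ligated to adapters and amplified. The last insert base marks the 3′ cut, provided the adapter really was ligated there.

That condition can fail when the primer reaches the adapter's very start. KAPA HiFi can then amplify an unligated fragment by priming on insert bases that resemble that start. Trimming removes those bases, leaving an end too close to the lesion and an adapter-like motif in the genomic flank.

Your primer stops short of the barcode, however, and you required the complete barcode in every read. The primer cannot supply those eight bases, so they show that ligation took place. Discarding reads because of their flanks would only cost you genuine cuts.

Go ahead as planned. Place the incision just after the insert's 3′ base, which is the highest aligned coordinate for plus-strand reads and the lowest for minus-strand reads. Extract the surrounding bases in read orientation and compare them with background sites.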